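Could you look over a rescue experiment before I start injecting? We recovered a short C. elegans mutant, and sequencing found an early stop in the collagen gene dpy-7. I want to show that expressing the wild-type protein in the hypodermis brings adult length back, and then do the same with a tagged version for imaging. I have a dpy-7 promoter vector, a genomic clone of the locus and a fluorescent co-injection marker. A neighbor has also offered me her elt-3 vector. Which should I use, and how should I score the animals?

Use your dpy-7 vector. Collagen promoters become a concern when the protein being supplied is a Smad, because they can give no length rescue despite being active in the hypodermis. In that case I would start with elt-3 and try combinations with pharyegeal drivers before excluding the tissue. Even there, experience is mixed, and you would want to compare promoters directly. Your protein is a cuticle collagen, and its own promoter supplies it when new cuticle is being built.

1. Outcross the mutant and confirm that the phenotype is recessive. An early stop is a good candidate for a null allele.
2. Inject the genomic clone with your marker. This establishes how much rescue you can attain from an array.
3. Put the untagged coding sequence into your vector, keeping any small introns, and build the tagged version in the same way. Inject each separately with the marker.
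4. Establish several independent lines for each construct. Pick fluorescent larvae, since choosing adults invites selection for size.
5. Synchronize the animals with a short egg lay and grow them at 20°C. Photograph carriers and non-transgenic siblings from the same plates at 96 hours, and trace their midlines.
6. Measure again at around 120 hours, once all are laying, so that a difference in maturity is not mistaken for a difference in adult size.
7. For every line, calculate percentage gain as 100 × (transgenic mean / sibling mean − 1). Compare it with the gain from the genomic clone.
8. Compare the tagged and untagged lines before imaging. If only the untagged protein rescues, suspect the tag and try another position.

Reproducible gains approaching those from the genomic clone will show that supplying DPY-7 in the hypodermis corrects the defect. You have no need to borrow the other vector.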